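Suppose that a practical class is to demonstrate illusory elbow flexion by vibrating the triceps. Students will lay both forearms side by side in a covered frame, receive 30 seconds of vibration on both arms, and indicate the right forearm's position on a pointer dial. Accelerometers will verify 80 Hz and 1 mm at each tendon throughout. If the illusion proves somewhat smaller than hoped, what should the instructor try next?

A vibrator weakening under load is the usual suspect, but the accelerometers would reveal that. Consider instead that two aligned limbs are receiving the same treatment. If the nervous system estimates the position of each partly by reference to the other, as it probably does, a disturbance common to both will be partly discounted.

The left triceps may thus be masking some of the right arm's illusion, and the instructor might wrongly blame an unresponsive muscle. For the biceps, the effect is known: with parallel forearms, vibrating the other arm costs about 2–3° of illusory extension, even when a pointer is used, and rotating that arm outward restores nearly all of it. For the triceps it needs checking. It would also be an unlikely explanation for no illusion at all, since the biceps loss is only about a fifth.

The next step is to keep vibrating the right triceps while testing the left vibrator on and off, with the left forearm either parallel or turned out by 90° at unchanged elevation. Randomise three or more repeats of each combination, allowing judgements to return to baseline in between. If the other arm is responsible, its vibration should shrink the illusion mainly in the parallel posture. In that event, run the class with that arm turned outward or unvibrated.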